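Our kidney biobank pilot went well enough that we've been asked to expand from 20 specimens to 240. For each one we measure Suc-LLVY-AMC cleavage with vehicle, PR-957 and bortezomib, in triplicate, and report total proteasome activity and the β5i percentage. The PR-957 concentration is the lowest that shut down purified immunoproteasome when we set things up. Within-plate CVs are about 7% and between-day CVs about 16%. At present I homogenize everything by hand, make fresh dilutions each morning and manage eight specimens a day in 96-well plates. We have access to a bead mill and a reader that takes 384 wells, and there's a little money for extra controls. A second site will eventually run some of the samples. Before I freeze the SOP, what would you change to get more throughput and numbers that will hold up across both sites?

I would recalibrate the PR-957 dose before scaling up. Kidney contains intermediate proteasomes, and the β1-β2-β5i form can need more inhibitor than immunoproteasome, so your minimum dose could give both sites a reproducible underestimate. The size of that error in tissue is uncertain, so titrate 10 nM to 10 µM in several contrasting specimens alongside constitutive 20S, immunoproteasome and, ideally, purified β1-β2-β5i. Choose a dose that fully blocks this intermediate but spares β5, and confirm by β5i immunodepletion or an active-site probe. Without that reference, use the highest dose that spares constitutive 20S and report β5i as a lower bound. Fix protein load and preincubation, say 30 minutes at 37°C. If there is no plateau, report “PR-957-sensitive activity” and add Ac-ANW-AMC as a β5i readout.

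For throughput, bead mill 20 to 30 mg of cortex in two 20 second bursts, cooling between them. Compare against hand homogenization on ten split specimens, and keep the manual method if milling costs activity. In 384 wells, 25 µL reactions with 2 to 5 µg protein and 100 µM substrate are a reasonable start. Thirty-two specimens fit per plate with controls, so you need about eight plates. Replace daily dilutions with single-use frozen DMSO aliquots.

Spend the money on the reference proteasomes, common reagent lots and high and low β5i lysate pools for every plate. Convert slopes to pmol AMC/min/mg, and divide the PR-957-sensitive rate by the bortezomib-sensitive rate. Randomize specimens across plates, match freeze-thaw histories, and have both sites run 20 blinded lysates first, aiming for agreement within about 15%. Exchange some tissue too, to test extraction.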